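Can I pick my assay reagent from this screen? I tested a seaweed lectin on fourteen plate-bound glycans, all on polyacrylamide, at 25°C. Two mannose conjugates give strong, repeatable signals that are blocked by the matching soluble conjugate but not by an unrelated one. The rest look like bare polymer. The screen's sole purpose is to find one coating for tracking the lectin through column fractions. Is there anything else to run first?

You can go ahead. A single-carrier panel becomes a problem when its blank wells are used to say what a protein does not recognize, because those glycans might bind when presented differently. You only need one working coating, and you already have two with specific signals. A missed ligand would not change that, so an albumin panel is unnecessary.

Choose the conjugate with the better signal over background, keep the assay at 25°C and include bare polymer wells. Record the carrier and temperature, and start testing your fractions.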